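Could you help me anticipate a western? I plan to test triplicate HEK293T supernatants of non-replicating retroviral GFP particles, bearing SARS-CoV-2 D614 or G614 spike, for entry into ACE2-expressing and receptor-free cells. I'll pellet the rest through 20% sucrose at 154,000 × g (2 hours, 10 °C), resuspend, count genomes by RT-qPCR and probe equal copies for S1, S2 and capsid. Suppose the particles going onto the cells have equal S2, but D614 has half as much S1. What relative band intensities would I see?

I'm starting with what sucrose pelleting was developed for: enveloped viruses, including retroviruses. It relies on particles being dense enough to cross the cushion, sturdy enough to survive, and able to keep their surface proteins. These retroviral particles meet the first two conditions. The third deserves thought, because S2 is anchored in the membrane while cleaved S1 is held on noncovalently.

Could the spin strip more S1 from D614 and exaggerate the difference? To turn a twofold gap into a fourfold one, it would have to remove half of the remaining D614 S1 while sparing G614. The centrifugal force on an individual subunit is tiny compared with the forces holding it in place, and two hours at 10 °C is mild after the time already spent in warm medium. Harsh resuspension could cause some loss, but I see no reason to expect such a large, selective one with gentle handling. S1 that was already shed mostly stays above the cushion, so it won't refill the D614 band.

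I also wonder whether equal genomes means equal particles. With the same packaging components, and plasmid DNA excluded from the qPCR, it should, and the capsid band checks this.

I would therefore expect D614:G614 intensities of about 0.5 for S1, 1 for S2 and 1 for capsid, within the linear range. The S1:S2 ratio for D614 should be about half that for G614. I'd compare each band across variants, since different antibodies give different absolute signals.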